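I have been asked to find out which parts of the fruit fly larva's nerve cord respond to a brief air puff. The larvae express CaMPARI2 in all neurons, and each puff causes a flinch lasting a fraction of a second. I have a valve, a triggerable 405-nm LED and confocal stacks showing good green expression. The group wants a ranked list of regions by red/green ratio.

A quick map made by flashing as the flinch ends could show responsive regions as nearly silent. After a brief burst, CaMPARI2 tends to label best when the light starts about 500-750 ms after the stimulus. Starting at 250 ms gives fainter, less repeatable labeling, probably because calcium must build up and the indicator is slow to become convertible.

That range comes from zebrafish escapes, and results differ among labs, so I need to check it in flies. I will name the expected regions first, then try 250-ms pulses starting at 250, 500, 750 and 1,000 ms, with about ten larvae each. Every animal gets roughly 100 puffs, 45 s apart.

Controls get the same puffs and light, with each pulse ending as the puff begins. Larvae avoid violet light, so I must confirm that both groups flinch equally often.

For each region's red/green ratio R, I will calculate log2(R / median control R). The onset that gives strong, consistent enrichment in my chosen regions is the one I will use for the ranking.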